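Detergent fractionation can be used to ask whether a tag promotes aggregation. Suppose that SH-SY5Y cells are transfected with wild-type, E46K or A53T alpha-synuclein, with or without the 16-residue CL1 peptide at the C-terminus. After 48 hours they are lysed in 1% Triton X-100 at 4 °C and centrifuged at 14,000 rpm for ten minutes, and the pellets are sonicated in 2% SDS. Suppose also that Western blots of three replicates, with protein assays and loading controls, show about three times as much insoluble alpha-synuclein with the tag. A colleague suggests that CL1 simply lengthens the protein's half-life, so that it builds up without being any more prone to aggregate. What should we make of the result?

Let's write the pellet signal as three factors: how much synuclein is present, what fraction is insoluble, and how well we detect it. Protein assays and loading controls match the overall material, but don't separate these factors.

Our colleague needs the first to rise about threefold, or somewhat less if aggregation depends steeply on concentration. But CL1 is a degron, used to send otherwise stable proteins to the proteasome, so we expect it to shorten the soluble protein's life. It is also hydrophobic and known to make fusion proteins aggregate. Tagged protein might persist once aggregated, but that would be a consequence of aggregation. Faster clearance of the soluble pool would, if anything, make our comparison understate the effect.

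Would detection cancel between constructs? It might not do so exactly, because untagged synuclein washes off blotting membranes readily and a hydrophobic tail could improve retention. A tag can also hinder an antibody against the extreme C-terminus, although that would work against our result. Better retention would have to supply the whole threefold difference, and it would brighten the soluble band too. It seems less likely than the tag's known tendency to aggregate, and fixing the membrane reduces it.

We should therefore read this as CL1 promoting the accumulation of Triton-insoluble alpha-synuclein, most likely through aggregation, and regard a longer half-life as improbable. Blotting the supernatants would answer our colleague directly: we expect a higher insoluble-to-soluble ratio, with no matching threefold rise in soluble protein. The pellet alone doesn't tell us whether the material is fibrillar.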